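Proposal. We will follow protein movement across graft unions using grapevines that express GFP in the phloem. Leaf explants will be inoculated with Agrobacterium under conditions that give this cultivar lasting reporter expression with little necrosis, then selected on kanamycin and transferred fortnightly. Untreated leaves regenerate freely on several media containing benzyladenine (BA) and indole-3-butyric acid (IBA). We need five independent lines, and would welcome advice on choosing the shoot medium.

Review. Most readers will ask whether enough DNA gets in, but lasting expression in healthy tissue answers that.

I am more concerned that all your information about regeneration comes from a convenient substitute for the real material. Options ranked on a substitute can rank differently once the actual treatments are applied, and the one that works may never have made the shortlist. Untreated leaves are standing in here for infected cells under selection. Picking their favourite medium could leave you with transgenic callus, nothing to graft, and the mistaken belief that the cultivar cannot yield transgenic plants.

Although the reason is unknown, similar auxins are not interchangeable at this step. In one cultivar, transgenic shoots form with indole-3-acetic acid (IAA), while adjusting IBA achieves nothing.

Please choose the medium using inoculated explants on kanamycin. Test both auxins at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L against BA from 1.5 to 3.0 mg/L in steps of 0.5. If leaves are scarce, centre the work on 2.5 mg/L BA with 0.4 mg/L IAA and keep a small IBA control. Include adjacent doses, because support for that exact optimum is thin. Allow about 150 explants per main treatment, and leave each on its assigned combination from preculture until shoots form. Adopt whichever gives the most independent transgenic shoots per explant inoculated.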